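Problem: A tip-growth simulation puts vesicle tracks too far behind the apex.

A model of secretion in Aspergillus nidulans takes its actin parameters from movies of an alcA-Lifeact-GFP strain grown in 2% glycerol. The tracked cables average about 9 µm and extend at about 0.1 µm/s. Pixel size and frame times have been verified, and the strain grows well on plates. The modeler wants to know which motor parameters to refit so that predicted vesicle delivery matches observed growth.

**Likely cause:** The cable inputs are distorted, and refitting the motors would conceal the error. On glycerol, alcA makes sufficient Lifeact to stabilize actin, leaving cables around threefold too long and sixfold too slow without reducing colony size.

**Fix:** Collect new movies before fitting anything. Grow the strain overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose, and keep it there for imaging. This balance of induction and repression lowers Lifeact enough to restore most cable turnover. Dispense the glucose carefully, try a few concentrations close to 0.01%, and use the weakest signal you can track. Acquire images 100–200 ms apart for 30–60 s. From cables in focus, calculate elongation and shrinkage separately as length change per second, and note length just before disassembly.

**Verification:** Plausible inputs are about 2–5 µm and 0.4–0.6 µm/s. The recipe is only lightly tested, so allow for somewhat shorter, faster cables when rerunning the model. Ideally, also measure an alcA-GFP-tropomyosin strain in 2% glycerol. It must lack Lifeact, since two markers in one cell would report the same stabilized cables.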